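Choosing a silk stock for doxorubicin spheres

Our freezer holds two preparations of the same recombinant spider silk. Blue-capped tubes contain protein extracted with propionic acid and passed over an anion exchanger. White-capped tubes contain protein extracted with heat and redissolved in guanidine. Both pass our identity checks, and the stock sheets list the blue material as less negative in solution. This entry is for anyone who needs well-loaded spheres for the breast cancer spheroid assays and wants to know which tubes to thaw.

The blue stock has never been through guanidine. Such silk can form the more negative spheres despite its solution reading, and may load between one and a half and two times as much doxorubicin. Support for this is preliminary, so check each lot.

1. Compare the stocks by circular dichroism, both at about 1 mg/ml. Dilution increases disorder, and assembly can mask differences in beta-sheet.
2. Mix each with ten volumes of 2 M potassium phosphate, pH 8, at matched silk concentration, so that only purification differs.
3. Read the washed spheres' zeta potential in 10 mM NaCl, because this is the surface the drug meets.
4. Incubate 1 mg overnight in 1 ml of 25 µg/ml aqueous doxorubicin. Divide the drug lost from solution by sphere mass, and choose your stock on this number. A parallel neutral compound helps separate charge from surface area.
5. Leave blue stock untreated to keep any loading advantage. If you need smaller, smoother spheres, precipitate it with 20% ammonium sulfate, redissolve in 6 M guanidine thiocyanate, and dialyze against 10 mM Tris, pH 7.5. Then repeat steps 2–4, since the effect on charge and loading is unknown.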